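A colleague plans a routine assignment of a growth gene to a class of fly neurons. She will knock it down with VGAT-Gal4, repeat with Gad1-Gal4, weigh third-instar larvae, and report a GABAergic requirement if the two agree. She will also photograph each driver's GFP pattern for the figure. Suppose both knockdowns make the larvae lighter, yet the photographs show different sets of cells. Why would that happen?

The drivers really do label different populations. In the lines characterised at third instar, each overlaps GABA staining only in part, and VGAT-Gal4 alone includes the insulin-producing cells (IPCs), which regulate growth. Similar weights therefore need not share a source.

For Sex-lethal, either knockdown lightens females, and the gene promotes female growth in IPCs. Those cells probably explain some of the VGAT-Gal4 effect, though brain neurons common to both drivers could explain it instead.

Her plan needs an Ilp2-Gal4 knockdown, however normal insulin signalling looks. As that driver is also weakly active in the nerve cord, she should repeat it with Ilp2-lexA::VP16 and lexAOP-Gal80 to spare the IPCs. If Ilp2 staining places IPCs within her VGAT pattern, she should attempt to spare them in that cross too. She should confirm that they retain her protein, and weigh each sex against no-RNAi and no-LexA controls. Restored mass implicates IPCs for that driver, while a remaining deficit calls for mapping its other cells.

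She should name each requirement after its driver until she shows that the GABA-positive subset is responsible.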